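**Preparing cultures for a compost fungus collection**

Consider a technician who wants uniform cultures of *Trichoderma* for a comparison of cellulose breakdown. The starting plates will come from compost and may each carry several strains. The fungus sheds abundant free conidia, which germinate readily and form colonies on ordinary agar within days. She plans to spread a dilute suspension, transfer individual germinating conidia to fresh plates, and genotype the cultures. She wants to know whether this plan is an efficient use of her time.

The best unit to isolate depends on how easily it can be grown. Clubroot illustrates the difficult case. Its spores must infect a living plant, and inoculations with just one can fail most of the time. With fresh, chamber-grown canola galls, it is worth starting from all the spores in one washed host cell, which usually establish and yield an almost uniform isolate.

The compost fungus presents no such difficulty. Its conidia grow readily on agar, so there is no infection step at which most attempts could be lost, and there is no spore-filled host cell to pick. Transferring a clump would only risk carrying two strains forward.

The technician should disperse the conidia, dilute them until they lie well apart, and spread them on water agar. After germination, she should use a microscope to find germlings with no close neighbours and move each to its own nutrient plate. Several cultures per starting plate will help capture different strains. Ordinary single-spore isolation is the right choice, and she should proceed as planned.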